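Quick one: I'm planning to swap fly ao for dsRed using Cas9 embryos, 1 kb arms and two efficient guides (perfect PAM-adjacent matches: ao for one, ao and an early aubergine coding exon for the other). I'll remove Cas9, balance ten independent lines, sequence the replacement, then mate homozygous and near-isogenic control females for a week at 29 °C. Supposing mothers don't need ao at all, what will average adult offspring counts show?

Consider a germ cell in the injected embryo. It contains Cas9 and two guides, one of which matches aubergine as well as ao, with a usable PAM at both. Cas9 cannot tell which site was intended. The ao break has a repair template, whereas the aubergine break will be rejoined and recut until an indel destroys the target. Cells that achieve the dsRed replacement are precisely those in which Cas9 was active.

An ordinary off-target mutation would be too rare to lower the average of ten independent lines. This one is different, because an efficient guide with a perfect match can mutate the same gene in many or most of them. Roughly two-thirds of coding indels would be expected to shift the frame, and an early frameshift will probably be null.

Removing Cas9 does not undo that damage. Both ao and aubergine lie close together on chromosome arm 2L, so the lesion travels with dsRed, is preserved by the balancer and would rarely be separated by outcrossing. Sequencing the replacement will not reveal it. When the line is made homozygous, the female loses both copies of aubergine. Her germline then fails to silence transposons and pattern eggs properly, and her embryos die. A week at 29 °C may reduce output somewhat, but the controls share that stress.

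Average adult offspring counts will therefore probably fall well below the controls even if mothers do not need ao. Lines with disabling aubergine alleles should be essentially sterile, while those with intact or tolerated alleles should be near normal, falsely suggesting a variable maternal requirement for ao. The shared guide should be replaced with one unique to ao. If lines already exist, the aubergine site should be sequenced in each and only intact lines used, with complementation against an aubergine null as a functional check.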